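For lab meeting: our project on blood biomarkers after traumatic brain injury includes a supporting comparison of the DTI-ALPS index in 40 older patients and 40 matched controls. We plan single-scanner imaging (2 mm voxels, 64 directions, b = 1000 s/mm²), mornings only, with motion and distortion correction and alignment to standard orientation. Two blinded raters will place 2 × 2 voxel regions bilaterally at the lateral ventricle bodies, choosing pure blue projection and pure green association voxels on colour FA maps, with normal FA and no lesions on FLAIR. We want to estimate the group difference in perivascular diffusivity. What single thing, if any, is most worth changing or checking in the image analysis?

I want a group difference in ALPS to reflect perivascular diffusivity, so I need to consider what else injury changes in these voxels. Scanner, time of day and age are controlled. Patients may move more or lie differently, but correction and reorientation address much of that. Blinding limits rater bias, and the FLAIR and FA criteria should exclude overt lesions and substantial CSF contamination from enlarged ventricles.

That leaves the tissue itself. The index divides left-right diffusivity in the projection and association regions by diffusivity along the other axis perpendicular to each tract. It assumes that the axons affect both directions equally, leaving perivascular water to explain the excess. Diffuse axonal injury could raise radial diffusivity generally, pulling the ratio towards one, although normal FA limits that and the component diffusivities would expose it.

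Crossing fibres worry me more. Callosal and other fibres run left-right through this neighbourhood, along the same axis as the medullary veins, and raise the numerator. Callosal axons are also particularly vulnerable to trauma. If controls retain these fibres and patients lose some, ALPS will fall without any perivascular change, and the component diffusivities will show exactly the pattern I was hoping for.

Choosing pure blue and green voxels does not dispose of this, because colour shows only the principal eigenvector. A smaller crossing population can leave that direction unchanged. Losing it can preserve or even raise FA, and need not show on FLAIR. Perivascular spaces occupy so little of a voxel that even a modest axonal difference could rival their contribution.

The most worthwhile change is therefore to fit a crossing-fibre model to the existing data, estimate the left-right fibre fraction in each region, and see whether the group difference persists in voxels without a detectable crossing population. Sixty-four directions make that feasible, although b = 1000 will miss weak crossings, so persistence would be supportive rather than conclusive. Without this check, there is a substantial risk that I would report axonal loss as reduced perivascular diffusivity.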